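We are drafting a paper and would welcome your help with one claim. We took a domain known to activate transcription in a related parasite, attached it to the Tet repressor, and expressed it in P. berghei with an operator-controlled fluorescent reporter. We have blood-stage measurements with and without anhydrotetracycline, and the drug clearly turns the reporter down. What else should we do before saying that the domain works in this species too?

The natural first move is to repeat the drug comparison until the statistics are convincing. That would establish that the switch works while leaving your claim untested. The repressor, TetR, can produce drug-sensitive expression in P. berghei with no domain attached, and every replicate would contain that same baseline. It could account for essentially your whole signal, however well the domain performs in a relative.

Put the effort into a TetR-only line instead. It should differ from your fusion line solely in lacking the domain, with both constructs integrated once at the same site. Check for similar protein expression, then measure both lines beside wild type at the same stage in several independent experiments.

Using drug-free mean fluorescence, divide (fusion − wild type) by (TetR-only − wild type). Should TetR-only barely clear background, report fusion minus TetR-only. Your claim stands if the fusion significantly exceeds that control. Otherwise, say that you detected no contribution from the domain. If you submit without the control, claim only repressible expression and leave the domain's role open.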